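A crowded plate in a test for waterborne mycobacteria looks like proof of heavy contamination with them. Yet the disinfectant used to suppress other microbes merely thins them out, and in stagnant water most colonies may be something else. A tally earns its label only when someone identifies a sample of what was tallied.

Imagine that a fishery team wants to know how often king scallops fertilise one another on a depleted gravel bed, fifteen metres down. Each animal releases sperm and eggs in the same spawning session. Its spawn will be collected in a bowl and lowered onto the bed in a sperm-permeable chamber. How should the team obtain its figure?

Here, too, different origins give identical-looking results, and the rarer the target, the more the impostors matter. Embryos fathered by their own mother would be the plate's surviving bystanders, making a failing bed seem adequately stocked.

For these chambers that is a suspicion, but corals show why it needs checking. In those that self, a few percent fertilisation can be exclusively selfed while sealed controls show none. Selfing can also start after the customary count, probably as gametes age.

The team should score chambers and same-parent sealed controls both early and several hours later. To establish whose sperm succeeded, it must genotype larvae and adults, admitting mothers as possible fathers. The figure to publish is overall fertilisation multiplied by the proportion of larvae with another father.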